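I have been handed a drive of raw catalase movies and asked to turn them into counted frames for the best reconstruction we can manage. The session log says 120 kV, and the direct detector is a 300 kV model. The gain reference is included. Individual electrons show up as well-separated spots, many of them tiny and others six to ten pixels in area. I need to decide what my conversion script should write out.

Most people would begin by taking the centre of mass of every spot. That suits the tiny ones, but a bigger spot does not give me a better average position. Its extra pixels are probably a weak backscatter trail, which leads the centre of mass away from where the electron entered. The brightest pixel seems to stay closer.

Since I can write fractional counts, I can do better than either point. After gain correction, thresholding and grouping, I will give each pixel 1/N whenever a spot has N pixels and N is at least five. That keeps poorly located electrons from adding sharp noise. Smaller spots will retain their sub-pixel centres.

Five is only a starting value drawn from one detector model. I will reconstruct each spot size using matched counts, particles and alignments, and move the boundary to where the half-map Fourier shell correlation drops sharply. Once the mixed rule beats plain centroids on all events with alignments fixed, I will process afresh from motion correction so that alignment benefits too.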